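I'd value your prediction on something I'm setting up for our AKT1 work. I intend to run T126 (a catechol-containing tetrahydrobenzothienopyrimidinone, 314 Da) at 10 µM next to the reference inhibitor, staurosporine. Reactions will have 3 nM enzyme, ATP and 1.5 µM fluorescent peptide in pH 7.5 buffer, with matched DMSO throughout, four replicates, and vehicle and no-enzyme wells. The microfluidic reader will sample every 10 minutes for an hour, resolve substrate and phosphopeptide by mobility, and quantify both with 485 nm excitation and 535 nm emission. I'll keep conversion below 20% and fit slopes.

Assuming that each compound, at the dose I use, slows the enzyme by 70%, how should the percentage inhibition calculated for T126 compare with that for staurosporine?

I start with what a mobility-shift assay relies on. It was built for small molecules that leave the labelled peptide alone, do not alter its separation, and add no fluorescent peak where substrate or product runs. Conversion is product divided by product plus substrate, so anything that dims both equally cancels. Does T126 fit that description?

Its own fluorescence is the first thing I wonder about, since it is about seven times as concentrated as the peptide. To matter, it would need to absorb appreciably at 485 nm, emit near 535 nm, and overlap one of the peptide peaks. A thienopyrimidinone bearing a catechol should absorb mainly in the ultraviolet, and the saturated ring adds no conjugation. I would expect negligible brightness beside a fluorescein-type label. It should also be mostly neutral at pH 7.5 and migrate independently of the peptides. Even a small constant overlapping signal would mainly shift the intercept, whereas you are fitting slopes.

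The catechol could also oxidise to coloured material, but absorption by 10 µM compound across a channel tens of micrometres deep is tiny, and it would affect both peaks alike. Oxidation products could affect how the enzyme is inhibited, but you have stipulated a 70% slowing, and the reader will report that whatever the mechanism.

Keeping conversion below 20% leaves the progress curves nearly linear. Slight substrate depletion in the faster vehicle wells could lower the calculated inhibition by a point or two, equally for both compounds.

I therefore expect both to come out at about 70% inhibition, with slopes about 0.3 times the vehicle slope and no systematic difference between them. T126 should need no optical correction, which one enzyme-free well containing it would confirm. The match would reflect equal effects at your chosen doses, without implying equal potency or the same mechanism.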